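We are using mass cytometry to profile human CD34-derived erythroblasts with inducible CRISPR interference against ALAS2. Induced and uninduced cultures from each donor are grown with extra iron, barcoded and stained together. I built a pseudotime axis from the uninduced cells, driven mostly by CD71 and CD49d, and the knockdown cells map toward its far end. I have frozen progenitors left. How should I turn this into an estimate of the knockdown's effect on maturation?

A pseudotime score could call your knockdown advanced when it is really behind. The axis learned that low CD71 and CD49d mean late, but erythroblasts lacking heme and accumulating iron can show less of both without maturing. Metal tags measure the same surface proteins as fluorescent ones, and neither a second marker nor more donors will remove a shared shift.

1. Thaw progenitors and set up uninduced, induced and rescue arms for each donor. Give the rescue arm inducer plus 1 mM 5-aminolevulinic acid, the product of the missing enzyme, during differentiation.

2. At each harvest, make cytospins before fixing cells for cytometry. This matters most. Have a blinded reader classify May-Grünwald-Giemsa preparations into proerythroblast, basophilic, polychromatic and orthochromatic stages, mainly by size and chromatin. Poor hemoglobinization makes color unreliable.

3. Take your estimate from the differences in those proportions within each donor. Sample several days if you want to discuss speed. There is no established correction for the marker axis.

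4. Assess loading with a labile iron probe and Prussian blue, including cultures without extra iron. Count a ring when five or more granules span at least a third of the nuclear circumference. Normal transferrin receptor mRNA does not rule loading out.

5. Stage the rescue arm. If it gains heme and late forms and loses rings, a lag caused by heme deficiency is supported. A rise in heme alone cannot establish stage.

6. If the knockdown lags, compare your other panel proteins against an earlier uninduced harvest that looks no more mature. Matching cells by pseudotime would reuse the doubtful markers.

The reversal is known from limited cell-line work, and its mechanism is unproven, so your primary cells may differ. Show both readouts, and use the axis for knockdown cells only if it agrees with the slides.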